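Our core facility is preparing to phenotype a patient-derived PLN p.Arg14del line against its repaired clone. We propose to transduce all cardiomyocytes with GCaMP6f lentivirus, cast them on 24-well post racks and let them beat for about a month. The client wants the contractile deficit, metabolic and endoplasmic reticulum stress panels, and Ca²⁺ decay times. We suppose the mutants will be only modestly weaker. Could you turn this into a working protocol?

The most important change is to keep tissues that never receive GCaMP6f. Over a month, the sensor increases force in these mutants and reduces several markers on both kinds of stress panel. Ca²⁺ buffering is the likely explanation. Transducing the repaired clone as well does not cancel the effect, so your client would get an overly mild picture.

1. Allocate cells from each line to an untransduced arm and a sensor arm. Begin with eight tissues per arm, making 32 per batch, and repeat with independent differentiations. Adjust the numbers for your variability.

2. Read post deflection for all arms on the same instrument, at the same age, pacing rate and external Ca²⁺. Otherwise, differences in recording become entangled with the sensor's effect.

3. Calculate R = mean mutant force / mean repaired force in the untransduced arms, and give 1 − R as the deficit. Plan for mutants to reach about half of control force. List absolute forces for the sensor arms separately, as a treatment of each genotype.

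4. Run both stress panels on the untransduced tissues.

5. Obtain transients from the sensor arms, stating that the kinetics apply to tissues expressing GCaMP6f.

6. For a cross-check, briefly load flat, sensor-free cultures with Fura-2. Include time to 80% decay, which you can expect to be about 30% longer in dye-loaded mutant cells even though amplitude and decay constant are normal. The dye also buffers Ca²⁺, so it is not necessarily the less biased measurement.

You do not need an empty-virus arm to obtain the untransduced deficit, although a dose-matched one would let you distinguish the sensor's contribution from that of viral exposure.

Quote the client for two sets of tissues, with one supplying force and stress results and the other reserved for imaging.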